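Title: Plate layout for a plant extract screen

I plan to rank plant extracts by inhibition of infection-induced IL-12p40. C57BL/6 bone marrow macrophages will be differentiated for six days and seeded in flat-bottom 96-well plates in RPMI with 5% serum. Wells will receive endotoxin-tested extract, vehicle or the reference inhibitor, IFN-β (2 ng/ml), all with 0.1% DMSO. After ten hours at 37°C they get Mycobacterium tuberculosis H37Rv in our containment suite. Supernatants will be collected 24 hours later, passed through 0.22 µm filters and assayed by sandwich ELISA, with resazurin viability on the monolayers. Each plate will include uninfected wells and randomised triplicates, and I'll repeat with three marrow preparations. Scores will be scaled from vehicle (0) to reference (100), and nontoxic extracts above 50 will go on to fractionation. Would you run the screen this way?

The ELISA will report how much p40 survives filtration and binds both antibodies, so I first ask what could lower that signal without specific inhibition. Dead macrophages would, but resazurin should catch substantial toxicity. Endotoxin could induce tolerance during pretreatment, but the extracts are tested, and DMSO is matched. A constant fractional loss on the filters would cancel out. Plant pigments should mostly wash away before colour development.

Tannins are harder to dismiss, because they can bind cytokine or interfere with its capture while leaving cells healthy. Serum will absorb some, but an extract with no effect on macrophages could still look active and lead you into a long fractionation.

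Then I look at what defines 100 on your scale. IFN-β can suppress IL-12p40, partly by boosting IL-10 as macrophages respond to the bacteria. That makes it a reasonable inhibitor around the time of infection, but your cells see it ten hours earlier. By then, feedback may have dampened interferon signalling, while induced transcription factors may have primed the cells for IL-12 production. Suppression could therefore weaken or even reverse, although the cytokine remains in the well.

If that happened, what would you see? With the reference close to vehicle, the denominator would be tiny and trivial changes would score above 50. With the reference above vehicle, extracts that increase p40 would score as inhibitors. Three marrow preparations could reproduce that error faithfully, and neither viability nor uninfected wells would flag it.

I would run the screen with two precautions. First, pilot IFN-β added ten hours before infection against addition at infection, inspect raw p40 concentrations, and anchor the scale only to a schedule that gives strong suppression. Second, before fractionating a hit, check recovery of known p40 from medium containing that extract, through the same filter and ELISA. I am only moderately confident that pretreatment will undermine the reference, but every score depends on it, so I would settle that first.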